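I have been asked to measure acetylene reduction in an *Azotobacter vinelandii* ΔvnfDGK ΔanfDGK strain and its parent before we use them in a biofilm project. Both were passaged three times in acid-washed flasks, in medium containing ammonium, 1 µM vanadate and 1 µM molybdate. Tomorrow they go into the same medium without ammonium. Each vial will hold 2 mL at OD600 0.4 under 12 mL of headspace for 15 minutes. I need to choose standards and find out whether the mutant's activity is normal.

Does the vanadate complicate this? It would if the cells were starved of molybdenum. Under those conditions the double mutant accumulates NifDK, plausibly carrying the vanadium cofactor, and can match its parent in both ethylene and ethane. I could then neither treat it as inactive nor identify the protein from its gases.

But these cultures have had 1 µM molybdate throughout. That represses the alternative systems and supplies NifDK with its usual cofactor. Both strains will be using ordinary Mo nitrogenase, so the routine comparison is right, and I have no need to strip the medium or measure cellular metals.

I will plan on about 14 nmol ethylene/min/mL at OD600 1. Multiplying by density, volume and time gives 14 × 0.4 × 2 × 15, or 168 nmol. In my vials that is roughly 25 × 168 / 12 = 350 ppm, so standards from 50 to 1,000 ppm should do. I expect no detectable ethane.

I will run three cultures per strain, subtract cell-free blanks and compare rates normalized to density. If they agree, I will report normal Mo nitrogenase activity.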